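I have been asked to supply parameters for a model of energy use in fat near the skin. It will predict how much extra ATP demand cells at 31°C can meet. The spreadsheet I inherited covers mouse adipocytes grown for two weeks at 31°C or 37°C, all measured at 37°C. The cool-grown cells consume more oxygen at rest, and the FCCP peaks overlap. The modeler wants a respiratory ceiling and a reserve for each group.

I cannot take a ceiling for 31°C from these traces. Warming cool-adapted adipocytes to 37°C can erase their advantage in maximal respiration, although their roughly 2.5-fold basal elevation persists. Entering equal ceilings could make the model predict an energy shortage that adaptation never caused.

I will request both groups measured together at each temperature, subtract the rotenone/antimycin background, and normalize to DNA. The 31°C simulation gets its maximum and its reserve, maximal minus basal, from the 31°C run. Until then, I will pass along the relative basal increase and mark both requested parameters as unknown.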